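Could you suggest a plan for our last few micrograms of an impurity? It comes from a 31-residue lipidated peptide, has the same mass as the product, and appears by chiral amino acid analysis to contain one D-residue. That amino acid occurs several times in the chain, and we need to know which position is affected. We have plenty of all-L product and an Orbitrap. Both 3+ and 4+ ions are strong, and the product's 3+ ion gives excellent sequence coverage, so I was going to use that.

A quick 3+ run could show no site despite full coverage. Fewer mobile protons do not guarantee stereochemical contrast, so isolate 4+. Collect twenty HCD spectra each of impurity and product at 20% normalised collision energy. Divide each intensity by the total of matched b and y ions, then subtract product from impurity. The strongest significant gain among doubly charged y(n) ions suggests residue 31 − n or the one before. Report about three residues. Only central sites are likely to show, and evidence is narrow, so confirm with a synthetic epimer.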